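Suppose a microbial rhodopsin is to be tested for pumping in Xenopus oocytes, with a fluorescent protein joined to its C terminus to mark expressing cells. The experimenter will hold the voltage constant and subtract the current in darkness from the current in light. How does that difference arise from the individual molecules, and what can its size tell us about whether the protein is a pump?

The marker is attached to the very molecule being measured. Photocurrent is I = Nqk, where N counts retinal-bound molecules at the surface, q is charge moved per cycle and k is cycling rate. A vanishing I therefore cannot distinguish an incapable protein from a scarce or hindered one. For the diatom pump FcR1, direct tagging drives I sharply down or to zero, and even unmodified protein can read zero. Other rhodopsins need checking individually.

It follows that delivery must be supported while only the tail varies. Give three constructs the same N-terminal targeting leader, such as rat gastric H+/K+-ATPase β-subunit residues 1–105 plus Coccomyxa subellipsoidea rhodopsin residues 1–10, ahead of the trimmed protein. Leave one untagged, tag one directly, and give one the Kir2.1 Golgi trafficking signal before eYFP, which restores FcR1 current. Record them in one retinal-supplemented batch with a known pump.

Why does the tag suppress current? The mechanism is unsettled. It probably either lowers N or hampers pumping, and the comparison is useful either way. Keep an adequate direct fusion, otherwise take a responding alternative, and investigate surface expression if only the control works.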